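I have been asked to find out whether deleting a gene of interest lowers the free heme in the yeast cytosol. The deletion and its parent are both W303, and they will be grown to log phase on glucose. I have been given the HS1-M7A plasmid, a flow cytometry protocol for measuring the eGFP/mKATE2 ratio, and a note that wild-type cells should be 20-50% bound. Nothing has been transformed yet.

The parent is W303, which has functional Hap1. That 20-50% figure belongs to S288C derivatives, whose HAP1 is partly disabled by a transposon. My cells should have much less free heme while being perfectly heme-sufficient, so M7A will probably start nearly empty. A real decrease could look like no effect.

I need the high-affinity HS1. It is saturated in S288C, but should be about 70% occupied here, with room to fall.

For each strain and sensor, I will measure the ratio R in heme-depleted cells (R_empty) and in permeabilized, hemin-saturated cells (R_full). Occupancy is then (R − R_empty)/(R_full − R_empty).

The W303 baselines rest on few cultures, and HS1's advantage is inferred from them, so I will first read both sensors in the untreated parent. I will keep whichever has room to drop most clearly beyond replicate noise. A few percent on M7A alongside well-loaded HS1 would be normal. If I want to call the mutant heme-deficient, I must also assay total heme, which can move the other way.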